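A label takes up room, and so can change how a molecule meets its partners. Two things I have been reading about turn on this.

Some protein pairs bind either way round. A fluorescent dye can weaken one arrangement just enough that a modest mutation finishes it off. Without dye, the same mutant may still prefer that arrangement.

Likewise, trimming a domain from a DNA-binding protein can look crippling when a tag is present and mild when it is absent, probably because the tag blocks a second foothold. Both times, the label changes the measured size of another alteration.

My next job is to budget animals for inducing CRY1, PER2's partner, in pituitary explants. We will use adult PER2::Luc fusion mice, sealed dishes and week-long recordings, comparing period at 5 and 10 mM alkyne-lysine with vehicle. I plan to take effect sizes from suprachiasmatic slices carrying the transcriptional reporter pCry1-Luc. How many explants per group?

I would be carrying numbers from native PER2 to labelled PER2, with added CRY1 as my other alteration. The labels in my reading inflate effects, but if this one blunts them, I will order too few mice and might call the pituitary unresponsive.

In suprachiasmatic slices, pCry1-Luc lengthens up to twice as much as PER2::Luc, and responds at 1 mM, where the fusion seems inert. Altered binding is unproven, and for pituitary this is only a suspicion. I will provisionally halve the 5 mM effect to 0.7 h. Using 19 × (SD/effect)² + 1, an assumed SD of 0.7 h means 20 explants per group instead of six. Before ordering, I will check both inputs in pituitary from both lines with one virus batch.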